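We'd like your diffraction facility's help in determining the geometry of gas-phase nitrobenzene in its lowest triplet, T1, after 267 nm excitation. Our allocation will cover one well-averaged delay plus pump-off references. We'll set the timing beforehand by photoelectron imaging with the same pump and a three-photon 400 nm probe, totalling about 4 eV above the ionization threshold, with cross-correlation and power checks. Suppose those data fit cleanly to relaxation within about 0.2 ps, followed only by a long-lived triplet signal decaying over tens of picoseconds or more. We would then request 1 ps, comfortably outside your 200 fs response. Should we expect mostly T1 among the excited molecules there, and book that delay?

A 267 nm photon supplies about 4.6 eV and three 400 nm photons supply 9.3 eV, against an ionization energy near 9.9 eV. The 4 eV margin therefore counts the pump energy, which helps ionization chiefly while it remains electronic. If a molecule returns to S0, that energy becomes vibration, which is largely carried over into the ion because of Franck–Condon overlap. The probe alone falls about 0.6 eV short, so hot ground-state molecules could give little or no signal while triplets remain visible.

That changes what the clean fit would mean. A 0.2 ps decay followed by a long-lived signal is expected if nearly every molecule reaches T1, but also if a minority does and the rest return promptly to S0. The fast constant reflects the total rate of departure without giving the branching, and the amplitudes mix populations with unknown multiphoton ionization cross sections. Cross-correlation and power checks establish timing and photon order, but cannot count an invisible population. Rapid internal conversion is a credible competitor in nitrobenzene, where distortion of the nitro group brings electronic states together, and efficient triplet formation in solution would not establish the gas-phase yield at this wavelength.

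Could an excited state be hidden too? Ionization tends to remove the excited electron and leave the existing hole in place. A higher triplet with a deeper hole would ionize mainly to a higher cation state, which this probe might barely reach. Molecules could wait there on their way to T1 without adding a clear step to the fit.

Argument cannot tell us whether they do, or for how long. As an empirical matter, nitroaromatic relaxation can include a step of several picoseconds, attributed to T2 feeding T1, that multiphoton ionization misses. The evidence is thin, and the deep hole is only a possible cause, but at 1 ps you could be measuring the wrong triplet.

Do not book 1 ps. First run broadband transient absorption in an alkane with the 267 nm pump, sampling the first few tens of picoseconds closely, and look for one band decaying as another rises. Request a delay after any such transfer is largely complete. Because solvent can change lifetimes, use your photoelectron decay to confirm that enough gas-phase triplet survives at that delay.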